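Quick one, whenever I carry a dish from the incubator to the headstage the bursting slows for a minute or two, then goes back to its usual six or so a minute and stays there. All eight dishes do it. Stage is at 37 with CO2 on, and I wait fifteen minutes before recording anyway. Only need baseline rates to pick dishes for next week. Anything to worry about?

No, that's a normal response to being moved. The medium sloshes, and temperature and pH shift briefly. All eight dishes recover within a couple of minutes and then hold steady, so your fifteen minute wait is plenty.

Go ahead and record about ten minutes per dish, which gives roughly sixty bursts and is enough for choosing. Keep the time since feeding similar across dishes, as a medium change can shift the rate for hours.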